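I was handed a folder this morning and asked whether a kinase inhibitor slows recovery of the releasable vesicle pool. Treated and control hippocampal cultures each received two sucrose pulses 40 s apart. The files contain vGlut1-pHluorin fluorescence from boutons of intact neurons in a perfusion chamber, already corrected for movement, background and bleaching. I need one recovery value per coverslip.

Paired sucrose responses can mislead in whole-cell voltage clamp, where sucrose may raise access resistance and shrink the second current. These signals are fluorescence from intact cells, though. Nothing is measured through a pipette, so there is no access resistance to check or correct.

I will use the ordinary ratio. For each pulse, I will measure the fluorescence rise from the baseline immediately before it, then divide the second rise by the first. I will average within coverslips and compare recovery at 40 s between treated and control cultures.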